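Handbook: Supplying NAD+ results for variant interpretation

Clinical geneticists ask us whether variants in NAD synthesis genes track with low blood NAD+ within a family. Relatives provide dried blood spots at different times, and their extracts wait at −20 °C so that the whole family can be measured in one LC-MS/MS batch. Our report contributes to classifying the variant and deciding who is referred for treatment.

1. Inactivate enzymes before storing any extract. Elute in water containing labelled internal standard, then either analyse at once or add 2 volumes of acetonitrile, such as 300 µL to 150 µL. In water alone, NAD+ can reach about 1.5 to nearly 3 times its original value despite freezing, probably by enzymatic formation from related metabolites. An affected relative could then look normal and a harmful variant look benign.

2. Issue guanidinium-coated cards, refrigerate them and extract without delay. This coating also prevents the rise, whereas detergent does not. Expect untreated cards to lose over a third in two days at room temperature, and even guanidinium cards to lose about a fifth in a refrigerated month.

3. Record each eluate's colour. Red means that protein has left the paper, so enzymes may still be working.

4. Validate cards and extracts separately, because a loss in one can conceal a gain in the other. Use real waiting times and several donors, including people with low NAD+. Calculate 100 × stored concentration / initial concentration and accept 85–115%. Local checks matter because the supporting evidence is narrow and does not establish the time course, behaviour in deficiency or stability at −80 °C.

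5. Compare the complete procedure with paired blood extracted immediately. Concentrate on values near the decision limit, where a modest bias changes a relative's category.

6. Replace legacy water eluates that lack matching validation. Request new blood or punch spare spots held under validated conditions. An old reading is roughly the true level multiplied by card retention, uncorrected recovery and the fold change during storage. That last term varies too widely to correct, and late additions of solvent or standard cannot reverse it.

7. Compare NAD+ with genotype only after these checks. List relatives awaiting replacement samples as "deficiency not excluded", so that their high readings are never counted as evidence against the variant's role.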